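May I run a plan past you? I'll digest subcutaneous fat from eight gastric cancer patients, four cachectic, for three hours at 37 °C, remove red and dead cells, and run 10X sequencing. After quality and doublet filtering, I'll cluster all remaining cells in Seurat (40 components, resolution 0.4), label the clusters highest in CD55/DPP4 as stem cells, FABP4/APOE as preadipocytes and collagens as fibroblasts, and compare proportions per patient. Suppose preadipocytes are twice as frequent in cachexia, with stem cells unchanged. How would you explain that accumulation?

Let's start with what goes into the sequencer. Once mature adipocytes are lost and red and dead cells removed, we have the stromal vascular fraction, including progenitors, macrophages, lymphocytes, endothelium and mural cells. Nothing in the plan selects the mesenchymal cells before we assign labels.

Now we ask which clusters will be highest in FABP4 and APOE. Committed preadipocytes can express both, so the markers are useful within an established progenitor population. Across all these cells, though, lipid-handling macrophages express both strongly, and capillary endothelium is rich in FABP4. Seurat should separate those lineages well, but our naming rule could easily call a macrophage cluster preadipocytes. That is large enough to explain the whole result, since active lipolysis recruits macrophages and a doubling in wasting fat is plausible. Meanwhile, real preadipocytes express abundant collagens and could end up labelled fibroblasts. Unchanged stem cells would not validate either label.

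We also have a denominator problem. Our proportions depend on which cells survive three hours of digestion, and shrunken, fibrotic fat may release a different mixture. A general loss of other cells should raise the stem cell share too, so this is a weaker explanation, although a larger share still does not establish more cells in the tissue.

We therefore shouldn't explain this as preadipocyte accumulation or blocked differentiation yet. The leading suspicion is an increase in lipid-associated macrophages, and the same data can settle the identity. We check the cluster for PTPRC, CD68, C1QA and TREM2, for PECAM1 and CDH5, and for RGS5. Then we retain PDGFRA/DCN-positive stromal cells lacking those lineage signatures, recluster them, and recalculate proportions per patient within that compartment. If the doubling survives and tissue staining supports it, stalled maturation or increased commitment becomes a reasonable hypothesis, to be tested by differentiating sorted cells.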